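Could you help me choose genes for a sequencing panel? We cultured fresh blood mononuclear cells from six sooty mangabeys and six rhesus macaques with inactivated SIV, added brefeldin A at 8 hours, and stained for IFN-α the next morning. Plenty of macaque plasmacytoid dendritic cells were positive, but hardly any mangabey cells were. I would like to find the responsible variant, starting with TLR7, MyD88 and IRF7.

Before choosing genes, confirm that there is a defect to explain. Inactivated SIV induces IFN-α strongly within 2 hours, and mangabeys shut it down sooner than macaques. Brefeldin A retains only cytokine that has yet to leave the cell, so your 8-hour addition may have missed their burst.

Draw new blood and stimulate it immediately, since a few hours' wait may also weaken mangabey responses. Add brefeldin A at 10 µg/mL at 2 hours in both species, and harvest at 18 hours. If staining stays weak, measure early IFN-α mRNA before ordering the panel.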